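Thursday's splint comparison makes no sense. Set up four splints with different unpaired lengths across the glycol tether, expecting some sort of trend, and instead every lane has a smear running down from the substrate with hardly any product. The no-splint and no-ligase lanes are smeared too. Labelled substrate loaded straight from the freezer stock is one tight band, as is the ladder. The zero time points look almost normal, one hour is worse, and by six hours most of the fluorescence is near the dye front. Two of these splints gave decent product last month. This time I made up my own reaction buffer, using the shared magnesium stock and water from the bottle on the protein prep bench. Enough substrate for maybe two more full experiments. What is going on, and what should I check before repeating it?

This looks like nuclease contamination, most likely from the protein bench water or shared magnesium. Degradation grows with time and needs neither splint nor ligase, while the stock is intact. The splint comparison therefore tells you nothing yet.

Before repeating, incubate a trace of substrate, or an expendable labelled oligo, for six hours at reaction temperature in Thursday's buffer, fresh commercial buffer, and fresh buffer made with either the suspect water or magnesium. Include Thursday's buffer with excess EDTA, which should protect against most DNases. If even fresh buffer smears, suspect the working substrate dilution or tubes.

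Replace the homemade buffer and anything diluted in that water, including splints. Once the clean control stays tight, repeat at half scale with nuclease-free water and filter tips, using one of last month's successful splints as the benchmark.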